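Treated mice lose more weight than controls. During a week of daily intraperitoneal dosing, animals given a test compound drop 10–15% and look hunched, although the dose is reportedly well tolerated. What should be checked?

Check the dosing preparation first, since peritoneal irritation from pH, solvent or precipitated compound is the likeliest cause. Pause dosing and involve the vet today, as hunching with 15% loss may meet your humane endpoint. Provide wet food, warmth and fluids.

Measure the final pH, aiming for about 5 to 8, because the compound can shift it well away from the vehicle's. Mix some with warm PBS and look for precipitate. Keep the volume within 10 mL/kg and DMSO at or below 10%, and confirm that controls receive identical vehicle.

Next, recheck the arithmetic, salt correction and stock concentration, and whether the reported tolerability covered your strain, route and duration. A dose tolerated once can accumulate when given daily. If the compound is biologically produced, test for endotoxin.

Necropsy of an affected mouse is the quickest way to distinguish these. Deposits, adhesions or cloudy fluid indicate a local problem, calling for fresh, sterile, reformulated material. A clean abdomen suggests systemic toxicity or appetite suppression, so check food intake, ALT and creatinine.

Before restarting, try full, half and quarter doses of the corrected preparation in three mice each for a week, weighing daily. If irritation persists, switch to oral dosing, provided exposure is adequate.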